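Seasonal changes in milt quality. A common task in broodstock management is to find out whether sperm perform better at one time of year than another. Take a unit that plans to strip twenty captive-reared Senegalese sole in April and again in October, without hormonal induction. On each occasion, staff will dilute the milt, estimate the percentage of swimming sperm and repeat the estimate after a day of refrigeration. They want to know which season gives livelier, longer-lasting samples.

Both measurements depend on when the milt meets the extender. The obvious sequence is to collect into a dry syringe and dilute a few minutes later. In cultured sole, this gives lower motility than collection directly into extender, and fewer samples contain any motile sperm after 6 or 24 hours. The scores then reflect handling as well as season. Marine fish sperm typically swim only briefly once activated, and urine probably sets them off prematurely while the milt is undiluted.

The syringe, of 1 ml capacity, is therefore filled first with 200 µl of modified Leibovitz. The male is anaesthetized with 60 mg/l MS-222, and gentle pressure is applied over the testes and along the ducts. Then 50 µl of milt, with any urine, is drawn into the medium and held at 4°C. For each reading, 1 µl is activated with 19 µl of seawater.

The unit should collect into preloaded syringes in both months, score within 30 minutes and again at 24 hours, and compare the seasons with motionless samples counted as zeros.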